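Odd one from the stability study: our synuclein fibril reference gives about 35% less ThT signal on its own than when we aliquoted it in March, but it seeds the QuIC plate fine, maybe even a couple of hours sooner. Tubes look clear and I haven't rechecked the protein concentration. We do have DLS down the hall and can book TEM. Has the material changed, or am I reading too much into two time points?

My best bet is a modest physical change in fibrils that are still good seeds, but two time points can't establish that. ThT reports dye binding, while seeding depends largely on the number of fibril ends, so the two can diverge and ThT can't serve as a potency check. A couple of hours may also be within your normal variation between plates.

Rule out the measurement first, since a different dye stock or reader gain could easily account for 35%. Read three aliquots with fresh ThT at the March settings, ideally beside an independent reference. Mix well, because fibrils can settle while tubes look clear.

If the drop holds, I'd suspect fragmentation with some release of monomer, which would give more ends but less fibril mass. Cold storage and freeze-thawing can both encourage this, so check how the aliquots were diluted and frozen. Fibrils diluted in water can lose ThT signal yet seed faster after even one snap freeze and thaw. That may not hold for concentrated stock or slow freezing, so compare fresh dilutions with the same ones frozen and thawed your usual way. Next comes loss to clumping or tube walls, although that should slow seeding. Structural maturation can also lower ThT binding, but I'd consider it last.

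The quickest way to separate these is to measure total and soluble protein. Keep part of an aliquot, spin the rest at about 100,000 g for 30 minutes, and compare total, supernatant and pellet by SDS-PAGE or BCA after denaturation. A benchtop spin at top speed gives a rough answer but leaves small fragments suspended. Low total protein means loss, more protein in the supernatant suggests dissociation, and unchanged pellet mass points to clumping or altered dye binding.

Run DLS on unspun material, bearing in mind that a few clumps can dominate it. Book TEM if the results remain unclear, though proving the fibrils have shortened needs March data or a better preserved aliquot.

Meanwhile, run a tenfold seeding series in quadruplicate beside another positive control, and repeat it in a month. If potency stays within your usual range, keep using the reference. Faster seeding counts as drift too, since it makes unknowns read low. If it drifts, bridge to a fresh lot kept concentrated in single-use, low-binding tubes at −80 °C, dilute it on the day, and avoid the fridge or ice after thawing.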